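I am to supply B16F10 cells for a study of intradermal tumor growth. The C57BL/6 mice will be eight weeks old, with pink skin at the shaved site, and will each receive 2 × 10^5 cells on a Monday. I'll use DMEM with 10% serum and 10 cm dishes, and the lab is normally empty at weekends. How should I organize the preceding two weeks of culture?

Leakage from skin that is actively growing hair would be most people's concern, but pink skin puts that aside.

I am more interested in the unattended stretch just before the test. Tissue doesn't reset when it is moved, and a state acquired beforehand can govern what it does long afterward. Visceral fat from a fasted rat fails to show its usual response to angiotensin II even after many hours in standard culture, probably because it began short of a signaling protein.

My counterpart to that fast would be a weekend of overgrowth. B16F10 cultures at 80–100% confluence become dark and dendritic, probably as they differentiate, and give smaller tumors or none. Monday's count could look excellent while I wasted a cohort.

So I'll make the first split at 50–60% confluence and keep all three to five passages below 80%. Since 1.5 × 10^6 cells can reach that limit in a day, I'll measure their growth rate, seed extra dishes thinly on Fridays, and arrange a weekend visit. At each spin I want a gray-to-white pellet, and I mustn't read black as a sign of healthy melanoma. If I see black, I'll thaw a new vial and move the injection date, however few cells take up trypan blue.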